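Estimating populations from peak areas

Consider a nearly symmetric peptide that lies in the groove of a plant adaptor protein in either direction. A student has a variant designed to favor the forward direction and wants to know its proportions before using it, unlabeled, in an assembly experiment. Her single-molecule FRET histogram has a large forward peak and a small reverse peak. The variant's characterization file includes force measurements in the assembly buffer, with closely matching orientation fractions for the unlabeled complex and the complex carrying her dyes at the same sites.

Fit the two peaks and take their relative areas as the populations. With forward area A and reverse area B, the reverse fraction is B/(A + B). Apply the normal background and detection corrections, exclude molecules lacking either fluorophore, and estimate the uncertainty from independent preparations.

Carrying such a number over to unlabeled material is not always safe. A dye meets different neighbors in each orientation and may penalize only one of them. A modest substitution can then appear to abolish an arrangement that still predominates in the dye-free complex. Finding both peaks in labeled wild type does not exclude this, because the effects of label and substitution need not add simply.

Here the characterization file settles the matter. An independent technique has examined this particular variant with and without these dyes, and the populations agree. Had the file covered only wild type, or only overall affinity, the question would remain open. As it stands, the student needs no further control. She should report her fitted fractions and proceed to the assembly experiment.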